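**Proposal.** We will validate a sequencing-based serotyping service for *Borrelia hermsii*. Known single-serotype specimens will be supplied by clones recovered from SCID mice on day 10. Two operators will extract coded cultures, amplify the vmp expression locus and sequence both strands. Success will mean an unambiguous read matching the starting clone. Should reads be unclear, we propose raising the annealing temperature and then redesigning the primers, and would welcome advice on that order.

**Review.** Both fallbacks blame the method, because the specimens are taken as known. Their only credential is descent from a clone under conditions that don't select for change. Where change originates spontaneously, those conditions cannot guarantee uniformity, and an accurate test will seem faulty when it reports the diversity.

Gene conversion continues in SCID mice while the founder goes uncleared. Your primers would amplify several expressed genes together, giving superimposed peaks. You could spend months redesigning an assay that was telling the truth.

Please assume that most day-10 cultures will be mixed at a level that routine typing can see. The evidence covers only one strain and starting serotype, and it is unknown why variants are more evident than switching rates imply, but these specimens cannot serve as unverified standards.

Your first response to an unclear read should be to run retained inoculum DNA with the same primers. A clean inoculum trace, together with extra bands in the specimen's complete digest, points to a mixture, which deep sequencing should resolve. Better still, build the panel from earlier harvests with little outgrowth. Choose the day by serial typing from day 3, and state that undetectable switching at that time has been seen in immunocompetent mice and remains to be confirmed in yours.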